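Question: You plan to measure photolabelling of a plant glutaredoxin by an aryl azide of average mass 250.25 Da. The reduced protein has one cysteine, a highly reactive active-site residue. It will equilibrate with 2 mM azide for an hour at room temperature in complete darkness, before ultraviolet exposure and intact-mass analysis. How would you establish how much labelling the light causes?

Model answer: Premature activation by room light is the usual concern, but equilibration takes place in darkness.

The design still assumes that a reagent does nothing until its intended trigger arrives. A sufficiently susceptible group can open another route, whose products then get credited to the intended one. Comparable unplanned chemistry occurs in fluorine-18 labelling, where base in the heated mixture can scramble an amino acid ester's handedness while the label is attached.

Here the susceptible group is the active-site thiol. A dark adduct that loses nitrogen would have the same mass as the usual photoadduct, so photolabelling would be overestimated.

Millimolar azidocoumarin can modify a reactive peroxiredoxin thiol within an hour at room temperature, without copper or alkyne. Whether this azide and glutaredoxin behave similarly must be tested. I would analyse an unirradiated sample with the same total incubation, searching for a sulfenamide at 250.25 − 28.01 = +222.24 Da and for sulfur loss at −32.06 Da. Both should be missing from vehicle-only and thiol-blocked dark samples if they arise this way. If they appear, I would follow their formation over time at 2 mM, shorten equilibration accordingly, and attribute to light only the labelling above the matched dark sample.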